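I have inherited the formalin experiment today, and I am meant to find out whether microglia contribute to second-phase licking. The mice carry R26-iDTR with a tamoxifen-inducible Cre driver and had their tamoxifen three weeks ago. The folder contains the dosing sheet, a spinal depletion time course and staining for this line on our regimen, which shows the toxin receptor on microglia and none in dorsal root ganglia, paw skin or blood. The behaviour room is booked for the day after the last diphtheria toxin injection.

My first question is whether anything besides microglia will be missing that morning. With CX3CR1-CreER, something would be. Resident macrophages in the dorsal root ganglia still carry the receptor after the three-week gap, so the toxin removes them too. Because they can promote pain, an immediate test would probably mix the two effects. In that line I would aim for day 3, when ganglion counts have recovered and the cord is still depleted.

Our line, though, has no receptor in the ganglia under this regimen. Those macrophages should survive, so I have no recovery to wait for. A delay would only give microglia more time to return. I will keep the booking and work through the ordinary plan.

1. I will confirm genotypes and check the booked day against the spinal time course in the folder.
2. I will follow the dosing sheet, giving the same toxin doses to tamoxifen-treated littermates that lack the receptor, so that any effect of the injections is shared.
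3. I will habituate the mice to the chambers and have someone else code the cages.
4. Before formalin, I will compare rotarod performance and mechanical and thermal thresholds between groups, since a sluggish mouse might lick less for unrelated reasons.
5. On the day after the last dose, I will inject formalin, film for an hour and score both phases blind, using time windows fixed in advance.
6. I will collect tissue afterwards for routine confirmation of the ablation, then report the difference in second-phase licking with a confidence interval.

If microglia are depleted, baselines match and licking falls, I can read that as a microglial contribution. The toxin reaches the brain as well, so I will not claim that the effect is specifically spinal.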